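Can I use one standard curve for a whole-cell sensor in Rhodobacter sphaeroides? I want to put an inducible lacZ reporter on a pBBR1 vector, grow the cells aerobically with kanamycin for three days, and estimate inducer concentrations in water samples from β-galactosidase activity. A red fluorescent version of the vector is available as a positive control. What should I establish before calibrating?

First establish that the cells keep the sensor plasmid for all three days, because a change in dosage can shift your curve.

In aerobic Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP but leaves pBBR1-lacZ below one copy per chromosome in growing cultures. A gentamicin marker with 300 µg/mL gentamicin sulfate corrects that. Whether the problem or the fix carries over to Rhodobacter is unknown, but neither growth nor your red control can vouch for the sensor.

Grow three independent sensor transformants exactly as you will for the assay. Extract total DNA at the end, and use qPCR to divide marker copies by copies of a single-copy chromosomal gene. CGA009 work uses dxs, but confirm that your chosen gene occurs only once in your genome. Include wild type and same-marker pBBR1-mRFP.

If any ratio is below one, try a gentamicin version at a dose suited to your strain, and retest. If all clones have several copies and respond consistently, keep kanamycin, make your curve, and repeat the check whenever you revive stocks.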